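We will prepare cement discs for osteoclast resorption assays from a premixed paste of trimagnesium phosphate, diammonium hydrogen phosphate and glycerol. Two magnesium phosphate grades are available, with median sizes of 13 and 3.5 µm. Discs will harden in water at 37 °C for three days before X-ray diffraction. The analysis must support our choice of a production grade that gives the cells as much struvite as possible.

The primary outcome will be the struvite mass fraction, with the 13 µm grade as the reference. Each batch will contain 6 g of magnesium phosphate, 1.5 g of diammonium hydrogen phosphate (median 67 µm) and 3.2 g of glycerol, moulded at the assay thickness.

Every pattern will undergo Rietveld refinement for struvite, dittmarite and residual trimagnesium phosphate, and we will report the three separately. Disappearance of starting powder will not stand in for struvite yield. The 3.5 µm grade leaves at least as much residue, yet gives only around a tenth of the struvite and about three times the dittmarite. A single conversion figure would conceal that difference.

Dittmarite, with one crystal water against struvite's six, probably reflects a shortage of water during hardening. Some dittmarite and roughly 40% residual powder are normal with the reference grade, and will not trigger further milling.

Because moulded discs need no injection, we will not sacrifice struvite by blending the grades for flow. Production discs will be made from the 13 µm powder alone.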